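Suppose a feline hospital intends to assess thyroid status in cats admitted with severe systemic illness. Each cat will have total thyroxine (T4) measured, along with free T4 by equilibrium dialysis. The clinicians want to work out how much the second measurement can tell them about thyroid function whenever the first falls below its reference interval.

Start from what happens in acutely ill, hospitalised dogs without hypothyroidism. Free T4 is almost always normal when total T4 is normal, but can be low when total T4 is low.

Let w be the fraction with low total T4, p the proportion of those with normal free T4, and q that proportion among the rest. The overall proportion testing normal is:

P = wp + (1 − w)q

Therefore P − p = (1 − w)(q − p). With q near one, P overstates p, though only slightly if p is also high. The chance of a misleading low result in the patients of interest is 1 − p, so p needs measuring directly.

In dogs, p reportedly spans about 0.4 to nearly 1 across laboratories. That is grounds for checking cats in your own laboratory, but supplies no feline value. Follow cats with low total T4 whatever their free T4, until about 20 have proved to have normal thyroid function. Estimate p as the fraction whose admission free T4 was normal.

Meanwhile, leave cats with low results undiagnosed and resample after recovery, borrowing the canine schedule of two to four weeks after discharge.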